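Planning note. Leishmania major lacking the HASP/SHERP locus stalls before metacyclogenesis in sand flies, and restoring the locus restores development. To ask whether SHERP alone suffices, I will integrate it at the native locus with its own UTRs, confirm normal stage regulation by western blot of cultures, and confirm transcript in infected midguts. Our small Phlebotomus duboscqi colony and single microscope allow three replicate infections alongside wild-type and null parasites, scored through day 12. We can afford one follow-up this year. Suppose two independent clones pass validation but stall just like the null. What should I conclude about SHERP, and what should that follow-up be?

Your construct starts in the right place with its own UTRs, and two independent clones make a chance defect from transfection unlikely. Rescue by the whole locus shows that the null background can still develop. Three replicates through day 12 should also reveal substantial rescue, provided wild type matures alongside. It would be tempting to conclude that SHERP is insufficient and spend the follow-up on adding back HASPs.

However, the gene has to yield protein in the fly, and your checks stop just short of that. The western shows protein in culture, while the midgut assay shows RNA. Leishmania transcribes its genes polycistronically and regulates them mainly through RNA stability, translation and protein turnover, so a midgut transcript may go untranslated, or its product may be degraded. Native UTRs help, but the construct lacks the intact locus's arrangement and may differ in dosage, and stationary culture only partly reproduces the signals in the gut. Both clones would share any such failure.

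Your stall therefore has two explanations: SHERP is present and needs something else from the locus, or too little is present when needed. A HASP add-back would be informative if it rescued, but another failure would use up your year and leave the same ambiguity.

Measuring the protein in midgut parasites addresses this with relatively few flies, and fixed smears can wait for your microscope. A bulk western would mislead, because SHERP rises late in development and could be low simply because the parasites stalled. You need to compare individual cells at the same stage.

I would conclude only that this construct fails to rescue, since there is a real risk of mistaking poor expression for insufficiency. Use the follow-up for quantitative SHERP immunofluorescence on midgut parasites, assuming your antibody works on fixed cells. Compare the latest stage your clones reach with matching wild-type forms, using the null to set background. Normal, clearly detectable protein would support SHERP being insufficient alone, whereas reduced or absent protein would leave its sufficiency untested.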